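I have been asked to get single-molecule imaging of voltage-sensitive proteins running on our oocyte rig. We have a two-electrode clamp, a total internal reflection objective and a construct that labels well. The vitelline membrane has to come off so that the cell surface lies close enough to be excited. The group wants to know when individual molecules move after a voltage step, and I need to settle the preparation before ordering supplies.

I should start with how current reaches the molecules I will see. It has to travel sideways between membrane and glass, giving a charging time near ρCa²/(6h). With resistivity ρ of 0.8 Ω·m, specific capacitance C of 0.01 F/m² and contact radius a of 200 µm, a gap h of 5 nm means about 10 ms. At 50 nm it means about 1 ms. Folds will lengthen both estimates, and my electrodes will look fine regardless.

My instinct is to block with BSA, but that is a guess about stickiness, and it buys only a few nanometres. What I need is a wet, conductive spacer within the roughly 100 nm that I can illuminate. Long-chain polyethylenimine (PEI) does that job, although I would have dismissed it as a polycation.

I will clean coverslips in piranha, pouring three parts 30% hydrogen peroxide slowly into seven parts concentrated sulfuric acid. I need training first, plus the hood, protective clothing, an unsealed container and no organics nearby. After abundant rinsing, the slips will stay in water until I dry one under nitrogen and attach a cured silicone chamber.

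My saline will be 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, around pH 7.4. In it I will apply 750 kDa PEI for 30 minutes at about 8.6 mg/mL, which is 200 mM counted as monomer. Then I will rinse well with saline, keep the surface covered, and lower on an oocyte that I have shrunk hypertonically and peeled.

I cannot assume a particular thickness or a submillisecond clamp. I will measure underside charging with di-8-ANEPPS on PEI and plain glass, reworking the coating or reducing the footprint until charging outpaces my fastest transition severalfold. I also need visible single spots whose average follows the bulk response. Anything fast gets checked by cut-open voltage-clamp fluorimetry.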